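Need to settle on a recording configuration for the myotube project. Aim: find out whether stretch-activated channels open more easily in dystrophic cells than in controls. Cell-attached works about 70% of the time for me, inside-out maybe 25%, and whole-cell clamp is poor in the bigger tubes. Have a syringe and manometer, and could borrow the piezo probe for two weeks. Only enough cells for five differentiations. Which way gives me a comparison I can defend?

Use cell-attached with the syringe and manometer. It keeps the dystrophin-linked cytoskeleton more intact than excision, and your success rate gives you enough patches. Skip the piezo, since poking needs good whole-cell clamp.

1. Record both genotypes on the same days, blinded and matched for age and width. Aim for eight to ten patches per genotype per differentiation.
2. Keep pipettes within a narrow range, say 2 to 3 MΩ, since tension depends on patch geometry. Seal gently and log the suction needed.
3. Zero the resting potential with a high potassium, low calcium bath, and hold the patch at -60 mV.
4. Record 30 seconds without pressure, then apply one series of 5 second steps in 10 mmHg increments, 20 seconds apart. Presetting suction in a reservoir behind a three-way tap makes steps repeatable. Repeated suction may weaken the cytoskeletal support you want to compare, so analyse any repeat series separately to check whether sensitivity shifts.
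5. Make half-activation pressure your primary measure, or a predefined threshold if pilot patches rupture before saturating. Report resting activity and maximal current separately, since more channels can mimic easier opening.
6. Analyse paired differentiation means (n = 5), or use a mixed model.

Manual steps miss rapidly inactivating currents, so frame the result as sustained pressure sensitivity. If fast responses matter, a pressure clamp is the thing to borrow.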